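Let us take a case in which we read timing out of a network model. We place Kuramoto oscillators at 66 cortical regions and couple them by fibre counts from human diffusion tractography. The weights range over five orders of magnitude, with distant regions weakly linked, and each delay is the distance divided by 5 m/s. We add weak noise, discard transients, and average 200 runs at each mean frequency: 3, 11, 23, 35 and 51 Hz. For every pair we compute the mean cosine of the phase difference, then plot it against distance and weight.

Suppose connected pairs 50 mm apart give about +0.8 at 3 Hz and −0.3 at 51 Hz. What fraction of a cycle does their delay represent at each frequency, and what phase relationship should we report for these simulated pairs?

At 5 m/s, 50 mm takes 10 ms. The period at 3 Hz is about 333 ms, so the delay is 0.03 of a cycle, or about 11°. At 51 Hz the period is about 19.6 ms, so it is 0.51 of a cycle, or about 184°. Delayed coupling pulls each oscillator towards its partner's earlier phase, which favours alignment in the first case and opposition in the second. Your signs fit that. Coupling can shift the realised frequencies, but it would take a shift of roughly half at 51 Hz to leave the range that favours opposition.

You might worry that tractography underestimates long connections and so shapes the dependence on distance and weight. That matters when extrapolating to real brains, and different weights could change the magnitudes. But you are asking about these simulated pairs, whose weights and delays are known inputs. The wiring is also identical at every frequency, so its errors can't by themselves explain the sign reversal.

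The other issue is that a mean cosine combines phase angle with consistency. A value of −0.3 could mean a steady offset near 107°, or a loose preference for 180°. With noise, competing network inputs, averaging over runs and a half-cycle delay, the loose preference is much the more natural reading. The mean sine or a phase histogram from your existing runs would confirm it.

I would report delays of 0.03 cycle at 3 Hz and 0.51 cycle at 51 Hz, with the pairs predominantly in phase at 3 Hz and showing a modest tendency towards antiphase at 51 Hz. The −0.3 supports that tendency, but shouldn't be described as tight locking at 180°.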